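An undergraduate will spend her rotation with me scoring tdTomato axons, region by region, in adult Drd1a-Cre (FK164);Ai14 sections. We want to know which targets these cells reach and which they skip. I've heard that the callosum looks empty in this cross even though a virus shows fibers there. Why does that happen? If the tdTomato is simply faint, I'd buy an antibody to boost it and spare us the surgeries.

The cause has not been established. Weak Ai14 labeling is one possibility, but so are differences in imaging and viral labeling of unintended cells. You therefore can't count on an antibody to settle it, and a boosted section that stayed blank would leave you with the same question. Choose the surgeries.

Do them about a month before she needs the tissue. Inject Cre;Ai14 mice unilaterally with 200 nL of AAV2-CAG-Flex-ArchT-GFP, using motor cortex and other areas, with some large, strongly expressing injections. Give a Cre-negative littermate an identical injection, and perfuse after three to four weeks.

Have her begin at the injection sites, recording spread and verifying that GFP cell bodies carry tdTomato. She should also verify that the control brain is unlabeled. A failure on either count means repeating at a reduced dose. She can then search the serial sections through each tract and target, beginning with the matching area of the other hemisphere.

Meanwhile, let her score the visible red pathways and enter blank regions as "no labeled axons detected with Ai14."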